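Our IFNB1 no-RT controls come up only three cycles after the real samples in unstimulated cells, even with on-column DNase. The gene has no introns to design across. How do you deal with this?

I'd add an in-solution DNase digestion, because on-column treatment often leaves some genomic DNA. Resting cells make almost no IFNB1, so even a trace shows up. A three-cycle gap means DNA contributes roughly 12% of your baseline signal, and much less after induction, so your stimulated values are probably fine.

First check the water control and melt curves. A clean water control with the correct product in the no-RT points to genomic DNA. The same product in water suggests amplicon or plasmid contamination, so replace the reagents and primer dilutions. A lower-melting peak suggests primer dimers, which call for less primer or a probe assay.

For genomic DNA, treat the eluted RNA with TURBO DNase for 30 minutes at 37°C, at no more than 200 ng/µL, then use the inactivation reagent or a cleanup column. Avoid heating RNA with magnesium present unless you add EDTA first. For future preps, use a gDNA removal column and don't overload it. Aim for a gap of at least five cycles, which is about 3% background.

If the baseline still sits near the no-RT or beyond about Cq 35, report it as below the limit of quantification. Express results relative to your reference gene or stimulated control, since fold induction over that baseline is unstable. For basal interferon activity, intron-spanning assays for IFIT1 or ISG15 are more informative.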